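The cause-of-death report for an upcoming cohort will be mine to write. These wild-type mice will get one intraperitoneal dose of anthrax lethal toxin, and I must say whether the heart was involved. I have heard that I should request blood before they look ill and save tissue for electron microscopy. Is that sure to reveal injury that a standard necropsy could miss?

Yes, in the strain where this pattern is established, early blood catches the marker rise, and electron microscopy shows damage at about 55 h. It shows none at 12 h, so I need late tissue, fixed in 4% paraformaldehyde/2.5% glutaraldehyde. The early troponin rise probably means that injury is already under way, since the protein is heart-specific and structural damage follows.

What I cannot promise is our own time course. Troponin can be normal by the time mice are sick, but its fall after 36 h is not a finding all labs share. I will check it in a few of our animals, noting when signs start.

For the report, neither normal terminal troponin nor unremarkable routine slides would justify writing that the heart was spared. Finding damage would establish cardiac involvement, although it would not by itself prove the cause of death.

I am requesting venous samples at 6–8, 24 and 48 h, matching vehicle controls, and heart tissue for electron microscopy at the humane endpoint.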